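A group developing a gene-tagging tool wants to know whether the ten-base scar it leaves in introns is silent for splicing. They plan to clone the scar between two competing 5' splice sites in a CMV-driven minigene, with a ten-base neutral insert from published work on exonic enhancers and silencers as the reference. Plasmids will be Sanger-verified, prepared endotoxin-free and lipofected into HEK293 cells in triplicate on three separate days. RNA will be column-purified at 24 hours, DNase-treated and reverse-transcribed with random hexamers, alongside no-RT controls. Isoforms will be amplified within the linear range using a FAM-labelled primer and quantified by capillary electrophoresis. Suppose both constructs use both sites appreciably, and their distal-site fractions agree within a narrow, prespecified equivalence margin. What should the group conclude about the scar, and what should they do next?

The peak ratio tells us how two splice sites compete with the scar between them, relative to how they compete with another ten bases there. Agreement could mean that both inserts are inert, that both act similarly, or that this position barely responds to sequence.

We can set aside several technical explanations. DNase and no-RT controls cover plasmid carryover. Amplification bias and differential RNA stability should be largely shared between these length-matched constructs. Both sites are used appreciably, so the reporter is not pinned at an extreme, and the narrow equivalence margin makes this more than a failure to find a difference.

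The reference is the weaker link. Its neutrality comes from work on exonic regulation, but here it is exonic when the proximal site is used and intronic when the distal site is used. Regulatory proteins can have different, even opposite, effects on either side of a splice site, and cloning creates new motifs across the junctions. If the reference shifts splicing, a scar with a similar effect would look silent. An empty reporter would not settle this, because removing ten bases also changes the spacing.

Then there is the reach of the claim. In a tagged gene, the scar has different neighbours and may lie near a branch point or a cryptic exon. Competition between two donor sites says little about those settings.

We should conclude, with good confidence, only that the scar behaves like this reference in this reporter in HEK293 cells. Calling it silent risks mistaking a shared effect for no effect, although I would guess that is the less likely explanation. I would take two further steps. First, calibrate the position with several unrelated ten-base inserts and a known splicing regulator, expecting the scar to cluster with the former while the regulator shifts the ratio. Second, compare splicing of scarred and unedited alleles in representative target introns.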